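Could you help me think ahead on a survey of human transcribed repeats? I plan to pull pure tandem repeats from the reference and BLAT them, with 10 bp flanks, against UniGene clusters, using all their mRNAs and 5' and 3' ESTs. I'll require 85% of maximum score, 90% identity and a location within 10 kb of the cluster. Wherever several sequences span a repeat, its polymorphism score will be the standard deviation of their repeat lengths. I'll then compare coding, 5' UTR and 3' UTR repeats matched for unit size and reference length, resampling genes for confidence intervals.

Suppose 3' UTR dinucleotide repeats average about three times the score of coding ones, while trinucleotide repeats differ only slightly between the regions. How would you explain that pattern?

The obvious reading is selection against frameshifts. Gaining or losing one dinucleotide unit disrupts a coding sequence but is usually tolerated in a 3' UTR. A trinucleotide change preserves the frame and merely adds or removes an amino acid, so it is more often tolerated in either region.

What could undo that is the deeper EST coverage of 3' ends. A repeat covered by only two or three sequences often misses rare alleles and scores zero, which could depress the coding average. However, standard deviation levels off as coverage grows, unlike a count of alleles. More tellingly, your trinucleotide repeats are subject to the same regional difference in coverage. If depth were generating a threefold gap, they should show a substantial one too, and they barely differ. Your matching also accounts for the tendency of longer repeats to slip more.

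The frameshift explanation therefore holds. Purifying selection limits length variation in coding dinucleotide repeats, while in-frame changes are much less constrained.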